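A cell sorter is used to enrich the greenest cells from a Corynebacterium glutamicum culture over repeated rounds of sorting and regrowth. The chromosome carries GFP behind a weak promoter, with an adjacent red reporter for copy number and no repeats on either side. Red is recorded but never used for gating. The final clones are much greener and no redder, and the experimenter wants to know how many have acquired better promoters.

Measure the dosage of the GFP gene itself before counting improved promoters. The reason follows from what the sorter rewards.

Relative to the ancestor, background-corrected green signal is roughly G = N × P, where N is copy number and P is output per copy. Sorting favors increases in either. Red reports only copies of the red gene, so substituting it for N assumes that every duplication spans both genes. Yet a duplication ending between them passes the gate just as well. Such events need no flanking repeats, can compete with scarce useful substitutions, and supply their own homology for further expansion. Thus increased red supports amplification, while level red leaves N unknown.

To find N, run qPCR on minimally regrown clones. If product doubles each cycle, twice the template lowers Ct by one. Define D as GFP Ct minus the Ct of a distant single-copy locus. Then N = 2^(D_ancestor − D_clone), and P = G/N.

Raised N with P near one indicates amplification alone. P clearly above one suggests a mutation, so sequence the promoter and rebuild any change in the ancestor.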